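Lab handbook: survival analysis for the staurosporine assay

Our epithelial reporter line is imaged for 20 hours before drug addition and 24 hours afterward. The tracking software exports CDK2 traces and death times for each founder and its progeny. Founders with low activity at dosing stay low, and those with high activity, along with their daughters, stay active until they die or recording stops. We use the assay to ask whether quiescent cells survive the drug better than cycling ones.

Grouping by starting state can conceal protection when a treatment moves many cycling cells into quiescence, because those cells then raise the cycling group's survival. In this assay, the traces show that cells keep their state. The ordinary two-group comparison is therefore appropriate.

1. Label each founder quiescent or cycling from its CDK2 activity at dosing. Take the cutoff from untreated traces so that the outcome cannot influence it.

2. Score nuclear condensation without division as death, and end a lineage when its last member dies. Censor lineages that are alive at the last frame or leave the field, since their death times are unknown.

3. Plot two Kaplan–Meier curves per dose, with vehicle controls to show background death.

4. Repeat the calculation with each cell's weight halved at division, because a lineage with several members has more chances to persist.

5. Report the difference with its uncertainty across independent experiments, as cells in one well share conditions. Read it at face value for this 24-hour window. A small gap here has not been diluted by cells changing state.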